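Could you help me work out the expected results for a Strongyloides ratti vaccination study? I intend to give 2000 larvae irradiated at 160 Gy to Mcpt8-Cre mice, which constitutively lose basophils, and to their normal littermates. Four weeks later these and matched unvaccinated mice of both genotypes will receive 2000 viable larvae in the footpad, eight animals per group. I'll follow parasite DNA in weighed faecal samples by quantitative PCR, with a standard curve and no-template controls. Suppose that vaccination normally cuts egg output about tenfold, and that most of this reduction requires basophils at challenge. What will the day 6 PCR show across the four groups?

I first need to know whether the deficient mice will still lack basophils at challenge, since two helminth exposures will drive basophil production. Depletion in this strain comes from Cre toxicity within the basophils themselves and removes roughly 90% or more. Each new cell meets the same problem as it switches on Mcpt8, so there is no depleting agent to run out. If infection expanded basophils roughly fivefold, the survivors might rise from 5–10% to 25–50% of an uninfected normal count, but the littermates would expand too, preserving a ten- to twentyfold gap. Masking would require wholesale escape from toxicity, or full protection from very few cells. Neither seems likely, and a blood stain for CD49b and IgE would confirm depletion.

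Next I wonder whether vaccine DNA could linger and put a floor under the signal. Larvae given 160 Gy should yield few if any fertile adults, and mice clear even a viable infection in roughly three to four weeks. Gut transit takes hours, so anything left nearly five weeks after vaccination should be negligible. Challenge larvae reach the gut in about three days and begin laying around days 4–5, putting day 6 near peak output. A tenfold difference is only about 3.3 cycles, comfortably within a standard curve spanning several logs.

I therefore expect high parasite DNA per gram in both unvaccinated groups, low DNA in vaccinated normal littermates, and high DNA in vaccinated Mcpt8-Cre mice. Setting unvaccinated littermates at 100, vaccinated littermates should read about 10. Unvaccinated Mcpt8-Cre mice should read about 100 or somewhat higher, because basophils can also help limit a first infection. Vaccinated Mcpt8-Cre mice should retain roughly 50–100% of their own unvaccinated level, a shift of one cycle or less. The basophil requirement will show as that much smaller vaccine effect within the deficient genotype.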